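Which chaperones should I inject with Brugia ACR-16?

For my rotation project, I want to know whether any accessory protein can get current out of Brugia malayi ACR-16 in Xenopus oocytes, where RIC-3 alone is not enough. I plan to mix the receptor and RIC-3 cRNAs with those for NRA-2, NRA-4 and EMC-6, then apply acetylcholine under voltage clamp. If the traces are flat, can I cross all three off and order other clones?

Best answer: Crossing them off could discard a helper that works. Adding NRA-2 to RIC-3 gives this receptor small, noisy currents, whereas mixtures containing NRA-2 give less or nothing. Even its supposed partner NRA-4 lowers the response.

Split one batch of oocytes into five groups, all receiving receptor and RIC-3. Add nothing more to the first, one candidate each to the next three, and your mixture to the last, since some receptors do need combinations. Record them on the same day beside a proven related receptor. Keep the mixture only if it equals or exceeds the best single addition.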